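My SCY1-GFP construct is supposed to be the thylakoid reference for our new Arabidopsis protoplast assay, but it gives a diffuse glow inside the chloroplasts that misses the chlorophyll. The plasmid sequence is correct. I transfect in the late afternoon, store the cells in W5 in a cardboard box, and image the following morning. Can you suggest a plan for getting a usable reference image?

Most people would start by recloning with another linker, but that leaves the likely cause untouched. Inside a dark box, SCY1 enters chloroplasts and stalls in the stroma. It needs light to reach thylakoids.

Keep your construct. Shift the donor plants' light period to cover the incubation, then divide your next transfection between growth lights and the box, both at 22 °C for 12 hours. Expect chlorophyll correlations of roughly 0.7 and zero, respectively. Confirm that a stromal marker stays separate from chlorophyll in light, then use the illuminated cells as your reference.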